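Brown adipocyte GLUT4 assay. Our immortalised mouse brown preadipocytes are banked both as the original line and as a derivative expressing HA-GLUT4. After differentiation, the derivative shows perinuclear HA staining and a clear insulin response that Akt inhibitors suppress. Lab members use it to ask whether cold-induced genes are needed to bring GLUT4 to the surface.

1. Before testing candidates, silence about ten known GLUT4 regulators in both lines. Normal localisation and drug responses cannot show that a tag reports knockdown effects.
2. Measure surface HA in the derivative and native surface GLUT4 in the original. Stain transferrin receptor in both, as a shared control.
3. Plot knockdown/control ratios, derivative against original. Require a slope near one and replicate-level scatter. Agreement for transferrin receptor alone implicates the reporter.
4. Repeat important negatives in the original line, because the tag may miss real regulators. Its reliability in brown adipocytes cannot be assumed.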